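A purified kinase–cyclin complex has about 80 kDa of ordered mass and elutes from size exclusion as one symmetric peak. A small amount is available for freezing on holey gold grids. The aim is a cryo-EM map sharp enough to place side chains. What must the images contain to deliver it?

Each image supplies one central plane of the particle's Fourier transform, so filling the volume requires many viewing directions. Small kinase–cyclin complexes can freeze almost all facing one way, probably by sticking to the air–water interface, which size exclusion cannot predict. Their planes then coincide, and the map smears along that direction. More images merely remeasure the same plane.

Now tilt the stage by θ. Random rotation within the ice sweeps the planes through latitudes −θ to +θ. This band covers 4π sin θ of the unit sphere's 4π, so the sampled fraction is sin θ. At 30°, half remains missing, and the beam crosses more ice.

The particles themselves must therefore turn. If this complex or a relative is prone to bias, add 200 µM of a lysine-rich, 21-residue cryo-EM additive peptide resembling cyclin B1's amino terminus to 0.4 mg/mL protein before freezing. Refine at least 500 screening movies in 3D, and collect only if coverage is broad and density unstreaked. Evidence for the additive is limited, so compare against peptide-free grids.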